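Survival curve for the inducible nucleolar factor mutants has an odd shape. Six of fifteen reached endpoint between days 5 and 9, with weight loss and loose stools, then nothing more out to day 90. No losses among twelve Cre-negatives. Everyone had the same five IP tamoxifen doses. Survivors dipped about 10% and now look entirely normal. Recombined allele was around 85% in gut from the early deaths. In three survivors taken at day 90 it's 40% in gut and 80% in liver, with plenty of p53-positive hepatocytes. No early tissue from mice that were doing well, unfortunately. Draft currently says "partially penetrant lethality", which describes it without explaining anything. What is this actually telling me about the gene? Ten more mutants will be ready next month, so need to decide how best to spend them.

The deaths may reflect the injections as much as the gene. Nucleolar stress stabilises p53, and IP tamoxifen in oil can severely injure p53-primed gut while sparing controls. Your timing fits, though this needs testing for your allele. Alternatively, the gene is essential for gut renewal, and survivors were rescued by unrecombined crypts, while slowly dividing liver retained its stressed mutant cells. Survivors may also have started with less deletion.

I'd randomise the ten beforehand:

1. Give four the IP regimen and collect on day 4, before deaths select them. Uniformly high crypt recombination supports later replacement, while a wide spread suggests variable induction.
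2. Give six the same doses subcutaneously, collecting three on day 4 to confirm comparable recombination.
3. Collect the other three at day 21, or endpoint, staining for the protein to find escaper crypts. Healthy, still deleted gut would implicate the IP route. Crypt loss or replacement supports essentiality.

Add tamoxifen-treated Cre-only mice to exclude Cre toxicity. First, stain your day 90 gut, since 40% could reflect either deleted stroma or surviving mutant crypts, and the latter would challenge essentiality.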